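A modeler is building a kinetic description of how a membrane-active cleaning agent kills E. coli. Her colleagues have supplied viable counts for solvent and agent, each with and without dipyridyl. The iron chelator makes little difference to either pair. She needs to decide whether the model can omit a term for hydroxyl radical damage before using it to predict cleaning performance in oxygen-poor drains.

Most people would subtract killing with chelator from killing without it, find nearly zero, and drop the term. Consider what that difference contains.

Define L = log10(count without agent / count with agent) at a matched chelator dose. As simple bookkeeping, write L₀ = M + R, where R is radical-dependent killing and M is the remainder. If dipyridyl removes a fraction f of R and adds harm H, then L₁ = M + (1 − f)R + H. Therefore, L₀ − L₁ = fR − H.

A zero difference could reflect no radical contribution, no suppression or, hypothetically, cancellation. Chelator-only counts cannot supply H, because otherwise harmless dipyridyl can amplify a membrane-active agent's radical signal, DNA damage and lethality. Evidence varies among agents, so she must check this one.

She should request counts and hydroxyphenyl fluorescein cytometry, which reports radicals, for solvent and agent at 0, 250 and 500 µM dipyridyl, with three independent cultures and no-dye controls. Unchanged killing with the signal back at baseline supports dropping R. Her drain predictions also need a chelator-free comparison in air and verified anaerobic conditions. Undiminished killing there shows that reactive oxygen is not required.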